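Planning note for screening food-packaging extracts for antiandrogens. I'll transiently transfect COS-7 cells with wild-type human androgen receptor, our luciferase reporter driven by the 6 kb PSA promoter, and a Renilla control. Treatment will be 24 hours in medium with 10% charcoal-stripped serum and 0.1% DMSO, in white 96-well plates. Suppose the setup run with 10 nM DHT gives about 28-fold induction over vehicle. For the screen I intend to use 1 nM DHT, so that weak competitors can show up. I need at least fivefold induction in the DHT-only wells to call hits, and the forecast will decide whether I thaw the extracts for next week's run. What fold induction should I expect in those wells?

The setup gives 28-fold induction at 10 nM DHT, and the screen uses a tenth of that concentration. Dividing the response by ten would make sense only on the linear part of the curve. Assuming saturation would be just as unsupported. What I need is the dose response of this particular promoter in these cells. Between added DHT and luciferase lie serum binding, receptor loading onto DNA and assembly of an active enhancer, so high receptor affinity does not ensure a strong signal at 1 nM. The setup shows that the construct works, but leaves its threshold and steepness open.

No argument from those facts will supply the missing number. What a small amount of experimental work suggests is that the natural PSA promoter can switch on late and sharply in COS-7 cells, with nearly all of its response appearing above 1 nM. The reason has not been established, and not every laboratory finds the same behaviour, so I would verify it here.

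I would plan on roughly 1.5-fold induction, probably between one- and twofold, which is too little for calling hits. The extracts should stay in the freezer while I run one DHT-only plate with vehicle and 1, 2, 3, 5 and 10 nM, using the screening serum lot. I am moderately confident that the screen will need more than 1 nM, and would set its dose from that plate.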